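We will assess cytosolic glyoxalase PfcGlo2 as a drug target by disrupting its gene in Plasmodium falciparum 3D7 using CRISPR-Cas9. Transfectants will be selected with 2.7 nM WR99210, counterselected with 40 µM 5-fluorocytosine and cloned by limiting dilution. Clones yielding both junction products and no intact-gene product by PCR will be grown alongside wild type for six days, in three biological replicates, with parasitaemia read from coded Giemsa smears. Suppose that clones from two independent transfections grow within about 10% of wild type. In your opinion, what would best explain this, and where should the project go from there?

The important genotyping criterion is the absence of an intact-gene product. P. falciparum can accommodate a targeting construct while keeping a working copy of a needed gene through duplication, so correct junctions alone would not establish a knockout. A retained copy, however, would still carry the primer sites and give the intact-gene band, wherever it lay in the genome. To escape detection it would have to lose a primer site while remaining functional, and do so in two independent transfections. With cloned lines and wild-type DNA amplifying normally, that is too remote to alter the interpretation.

The best explanation is that PfcGlo2 is dispensable for asexual blood-stage growth under these culture conditions. Six days covers about three replication cycles, so a substantial defect would compound visibly. A 20% loss per cycle, for example, would leave roughly half the wild-type parasitaemia. A cost of a few percent per cycle remains possible, but falls far short of what a drug needs to achieve.

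There are plausible reasons why the parasite copes. It lives inside an erythrocyte with its own functioning glyoxalase system, which could clear methylglyoxal that diffuses out. S-D-lactoylglutathione, the substrate of Glo2, might be exported or hydrolysed by other enzymes, and aldo-keto reductases offer another route for methylglyoxal removal. The parasite also has an apicoplast Glo2, although its location makes direct substitution less obvious. The growth data do not distinguish among these possibilities.

The project should deprioritise PfcGlo2 as a stand-alone blood-stage target, since even perfect selective inhibition would be expected to resemble the knockout. The clones are best used to test gametocyte formation and mosquito-stage development, and to look for sensitivity to added methylglyoxal or inhibition of the host pathway. Inhibitor development would be worth revisiting only if one of those revealed a strong dependence.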